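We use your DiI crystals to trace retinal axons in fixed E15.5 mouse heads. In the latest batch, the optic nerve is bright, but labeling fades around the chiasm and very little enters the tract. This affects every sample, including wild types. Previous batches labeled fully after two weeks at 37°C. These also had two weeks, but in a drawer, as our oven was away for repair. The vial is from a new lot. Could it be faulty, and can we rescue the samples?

The lower temperature is much the likeliest cause, and the samples should be recoverable. DiI moves through fixed membranes by diffusion, which slows considerably at room temperature, so a front near the chiasm after two weeks is unsurprising. The bright optic nerves show that the dye is transferring into axons, which argues against a faulty lot.

Return the heads to 37°C in PBS with 1% paraformaldehyde, fully submerged in tightly sealed tubes wrapped in foil. Any steady incubator or covered water bath will do, but keep fixative away from live cultures. Check that the crystals are still on the optic disc, and replace any that have come loose. Examine one wild type after a week, and expect to need one to two weeks altogether. Once its tract is filled, give all genotypes that same incubation, so incomplete diffusion isn't mistaken for a guidance defect.

The quickest test is to photograph that wild type's exposed chiasm now and again after the week, at the same exposure. If the front has advanced, you only need to wait. If it hasn't, check whether fixation changed, since poorly fixed deep tissue or exposure to detergent, alcohol or freezing can disrupt the membranes that carry the dye. A sharp stop rather than a gradual fade would suggest that the nerve was damaged during handling. Neither is readily reversible, so the next batch would need prompt fixation in fresh 4% paraformaldehyde and gentle dissection.

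If the tissue looks sound but the tract stays faint, press a fresh crystal into the optic disc and allow another two weeks warm. At that point, also compare the old and new lots in spare wild types at 37°C, if you have any old dye left, and send us the lot number and images if they differ.

Hold off sectioning until labeling is complete, because cutting interrupts the route from the crystal. Then use a vibratome and image within a day or two.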